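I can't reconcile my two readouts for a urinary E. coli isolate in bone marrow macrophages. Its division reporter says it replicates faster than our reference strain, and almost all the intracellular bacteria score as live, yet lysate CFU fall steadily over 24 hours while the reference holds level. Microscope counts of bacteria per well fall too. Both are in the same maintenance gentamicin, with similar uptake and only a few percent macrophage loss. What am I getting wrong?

Both readouts may be right. The reporter and viability score describe only the bacteria still present, so fast division can coexist with even faster loss. My best bet is that the isolate leaves macrophages alive and is then killed by gentamicin and washed away. It may grow heavily in a few cells, which rupture, eject bacteria as they die, or detach. A few percent cell loss can account for a large fall if those cells hold most of the bacteria.

Next likeliest is that one subpopulation divides while the rest are killed and digested too quickly to accumulate as dead bacteria. The third possibility is release from surviving macrophages. Poor lysis or plating recovery would not explain the falling microscope counts.

Measure release directly for both strains at several time points. Wash parallel wells twice, plate the last wash to check for carryover, and add antibiotic-free medium for up to two hours. Plate the whole supernatant (S) and the same well's lysate (L), and compare S/(S+L). Extracellular growth would inflate S, so check by timed plating of cell-free supernatant and shorten the window if counts rise.

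To see how the bacteria are lost, film both strains every 10 to 15 minutes with a membrane-impermeant dye such as DRAQ7, tracking individual infected cells without washing. Rupture shows as a loaded cell taking up dye and losing its bacteria, digestion as bacteria fading within an intact cell, and release from survivors as bacteria leaving a dye-negative cell. Failing that, fix wells at 2, 6, 12 and 24 hours and compare the distributions of bacteria per cell. A heavily loaded tail that appears and then vanishes favours rupture.

Also keep the maintenance medium and washes, pellet them, and count bacteria and detached cells by microscopy, since gentamicin will have removed most of the CFU.

If it is rupture, try a lower MOI and check for haemolysis on blood agar, as alpha-haemolysin is common in urinary isolates and kills macrophages. If it is digestion, bafilomycin added after uptake should slow the loss, though use short treatments and watch for toxicity. Whichever it is, report CFU as net intracellular recovery, with division and release given separately. If release is high, this assay cannot show that the isolate is a poor survivor.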